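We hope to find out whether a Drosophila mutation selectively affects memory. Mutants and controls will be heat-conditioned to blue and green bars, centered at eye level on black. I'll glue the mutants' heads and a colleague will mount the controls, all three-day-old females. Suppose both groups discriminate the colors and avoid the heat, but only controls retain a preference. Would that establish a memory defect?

Your groups will share a display, but being mounted by different hands, they may receive it on different parts of the eye. Retinal position can affect what is remembered while leaving perception and escape intact. A difference in posture can thus imitate a selective memory defect.

On black, eye-level color bars can produce essentially no memory in normal flies, yet pitching the head down 20° can bring it out. No one knows the mechanism. If your colleague tends to glue heads downward and you glue them level, you could get exactly this result from an irrelevant mutation. Neither of your behavioral checks would catch it.

Before making the claim, compare the genotypes with the bars centered 20° above the eye's equator, spanning +10° to +30°. Divide both genotypes between you, coded, and level each head under a scaled eyepiece with the clamp oriented as in the simulator. Frontal retinal elevation is roughly bar elevation minus upward head pitch. Attribute the deficit to genotype only if it persists when that value is near +20° in both groups and the controls clearly remember.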